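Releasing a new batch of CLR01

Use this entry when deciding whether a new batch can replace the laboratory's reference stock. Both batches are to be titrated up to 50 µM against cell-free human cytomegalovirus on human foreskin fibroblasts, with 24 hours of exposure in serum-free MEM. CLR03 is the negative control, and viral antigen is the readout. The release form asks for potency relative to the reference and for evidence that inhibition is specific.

A release score based on 50 µM CLR03 could fail a good batch. Above about 17 µM, this control lowers the fibroblasts' metabolic viability, and any accompanying drop in antigen signal makes CLR01 look weaker.

1. Pair each batch with CLR03 at 5 and 15 µM, and include vehicle. Both compounds are tolerated there, so these pairs supply the specificity evidence.
2. Titrate both batches from well below 2 µM up to 50 µM, and fit potency against vehicle. This brackets the expected half-inhibitory dose within CLR01's tolerated range.
3. Label doses above 15 µM as controlled by vehicle only, because low-dose CLR03 does not match them.
4. Read MTT and count nuclei in parallel wells, because antigen signal can stay normal as viability declines.
5. Keep the cells, medium and timing fixed. Changes require rechecking both compounds' limits, and 20% fetal calf serum stops CLR01's antiviral activity.
6. Release the batch when its potency is within the preset margin, it is tolerated and inhibits at the paired doses, and CLR03 resembles vehicle in viability, cell number and antigen signal.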